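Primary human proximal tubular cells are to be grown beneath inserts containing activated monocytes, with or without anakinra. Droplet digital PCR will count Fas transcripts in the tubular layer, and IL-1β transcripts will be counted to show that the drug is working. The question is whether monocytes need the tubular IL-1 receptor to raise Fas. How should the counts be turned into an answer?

Start with how a ligand dose becomes a count. In a simple model, a transcript's induction above baseline, as a fraction of its maximum, is

f = L / (L + E),

where L is the ligand concentration and E is the concentration giving half-maximal induction of that transcript. A competitive antagonist effectively divides L by a factor r. The fraction of induction that survives is therefore

R = (L + E) / (L + rE).

Because E belongs to the transcript, so does R. For a marker with E = L, setting r = 19 gives R = 0.1. For a gene with E = L/100, the same blockade gives about 0.85. Counting more precisely cannot close that gap.

These cells do show such a mismatch. Anakinra can reduce IL-1β mRNA roughly tenfold yet spare the induction of Fas by added IL-1β, and Fas is close to maximal at about 40 pg/ml. The model is the likely account, though a route inaccessible to anakinra has not been excluded. Either way, R must be measured for Fas itself.

1. Give tubular cells vehicle, anakinra, IL-1β, or both agents. Use enough IL-1β to induce Fas fully and cover the coculture exposure, which sampled medium may underestimate.
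2. From normalized Fas counts, calculate R = (both − anakinra alone) / (IL-1β alone − vehicle).
3. If R is near zero, use that anakinra dose. Undiminished Fas induction in coculture then weighs against a receptor requirement, without ruling out IL-1β itself.
4. If R stays high, you have detected failed blockade without explaining it. Dilute IL-1β to map the Fas response, then repeat step 1 with more anakinra, within nontoxic limits. Whether that will block Fas remains to be shown.
5. Whatever R is, test cell-made IL-1β by knockdown and rescue, remembering that partial depletion could leave Fas saturated.

Interpret an unchanged coculture count only at a dose that brings R for Fas near zero.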